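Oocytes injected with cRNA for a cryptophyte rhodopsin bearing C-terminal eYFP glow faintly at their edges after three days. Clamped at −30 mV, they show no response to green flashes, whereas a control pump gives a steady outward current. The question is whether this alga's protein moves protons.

Most people would try a smaller tag, but even an epitope can abolish photocurrent. Current equals surface copy number times current per molecule, so silence can mean either factor is near zero. Removing the tag addresses interference but may leave delivery poor. Two constructs therefore follow: the untagged protein, and one with an N-terminal leader (rat gastric H+/K+-ATPase β-subunit residues 1–105) and the Kir2.1 Golgi trafficking signal between rhodopsin and eYFP. Record both before scoring a negative. Support comes from essentially one protein, so include the original fusion in the same batch.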